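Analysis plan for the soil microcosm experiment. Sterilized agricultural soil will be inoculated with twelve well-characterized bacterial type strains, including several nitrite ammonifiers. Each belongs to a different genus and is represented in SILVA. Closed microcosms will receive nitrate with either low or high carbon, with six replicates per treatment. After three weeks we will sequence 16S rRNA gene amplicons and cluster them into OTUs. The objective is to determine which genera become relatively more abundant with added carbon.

We will classify the OTUs against the standard SILVA reference with its ordinary lineages.

The choice of database needs more care when nrfA is amplified from a native agricultural soil community. There, plain FunGene lineages leave many abundant, treatment-responsive OTUs identified only as Bacteria, and clade-prefixed references that include soil clones leave far fewer unclassified. Conflict between the gene tree and organismal taxonomy is one possible reason, and a lack of close references is another. Neither applies here. Our marker is 16S rRNA, on which the standard taxonomy is largely built, and every inoculated strain is already in the database.

The analysis will proceed as follows.

1. We will merge read pairs, filter on quality and length, align the sequences to the SILVA reference for the amplified region, and remove chimeras.

2. We will cluster the remaining sequences into OTUs at 97% similarity and select a representative of each.

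3. Representatives will be classified with the Wang method in mothur's classify.seqs, using the customary 80% bootstrap cutoff. We will record the database release and the deepest supported rank.

4. Assignments will be matched to the list of inoculated strains. Extraction blanks and uninoculated sterilized soil will help us recognize contaminants and residual soil DNA.

5. Counts will be summed by genus within each microcosm. We will compare carbon treatments with a differential abundance method suited to compositional data, treating microcosms as replicates and controlling the false discovery rate across genera.

6. We will report each genus with its relative abundance, estimated treatment effect and confidence interval. These figures will be described as shares of 16S reads, since gene copy number varies among strains.

Custom references and clade prefixes would add work without filling any naming gap. The unmodified SILVA taxonomy will therefore be used for all tables and figures.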